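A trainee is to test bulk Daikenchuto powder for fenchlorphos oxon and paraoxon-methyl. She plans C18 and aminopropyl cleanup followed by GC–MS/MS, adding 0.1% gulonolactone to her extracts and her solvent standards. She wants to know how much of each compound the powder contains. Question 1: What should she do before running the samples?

She should compare each oxon's response in finished blank extract with its response in solvent. Both solutions are spiked at the residue limit, given protectant, left for the usual time and injected alternately in triplicate. She subtracts any unspiked extract signal before taking the ratio.

Question 2: Why isn't having protectant in both enough?

It is meant to even out matrix enhancement, but here these oxons register only about half their actual amount. Peak identity and repeatability still look satisfactory, so an excessive residue could appear compliant.

Question 3: How should she act on the ratio?

At 70–120%, with relative standard deviation of 20% or less, she keeps solvent standards provided pre-extraction spikes also pass against fresh ones. Under 70%, she tries matrix-matched calibration or standard addition with matched standing times. Other outcomes need investigating. Whether either alternative corrects this loss is still open, so she tests independent pre-extraction spikes over her reporting range against the same criteria. She then quantifies the powder with the calibration that passes.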